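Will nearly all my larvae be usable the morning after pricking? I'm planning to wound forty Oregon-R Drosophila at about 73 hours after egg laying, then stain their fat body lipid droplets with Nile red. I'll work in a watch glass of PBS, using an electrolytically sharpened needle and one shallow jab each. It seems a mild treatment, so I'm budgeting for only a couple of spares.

Best answer: You are judging the injury by the size of the tool, but the thing you're piercing is pressurized. In that circumstance, soft material can squeeze through a surprisingly small opening. For early third instars in PBS, this means that gut and fat body regularly come out. A couple of spares is unlikely to cover it, and some survivors will have damage in the very organ you mean to stain.

Swap the PBS for mineral oil, which holds the organs in. No one has established why, or measured by how much. Set a 50 µL pool on eight or so sheets of parafilm, and jab laterally in abdominal segment 7 or 8 with the site submerged. Rest every larva, including controls, in oil on ice for ten minutes before moving it to food. Try one batch first, rejecting any with protruding organs, and set your spares from the next morning's count.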